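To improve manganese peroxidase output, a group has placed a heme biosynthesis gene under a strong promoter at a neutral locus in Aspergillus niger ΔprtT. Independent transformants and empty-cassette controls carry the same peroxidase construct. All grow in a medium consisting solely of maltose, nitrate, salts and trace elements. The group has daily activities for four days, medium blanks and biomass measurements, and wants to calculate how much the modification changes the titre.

A control reading consists of background B plus enzyme activity A. A transformant reading is B + A + E, where E is the modification's effect.

An additional term would enter if one group received hemoglobin. Its protein can raise the titre independently of heme, and exposing that contribution takes soy or skim milk because albumin understates it. This medium contains no protein supplement for either group, so that term is absent and a direct strain comparison is valid.

Subtract the blank, then calculate E as the transformant mean minus the control mean on the same day. The fold change is (A + E)/A. Average replicate flasks within each clone, and derive confidence intervals from variation among independent clones. Plot all four days, and repeat the calculation per unit biomass to see whether growth explains any difference.

A reliably positive E means that the modification improves the titre in this medium. Efforts to increase heme supply have had mixed success across labs, so confirm any gain under the intended production conditions.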